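Two tubes hold the same kinds of artificial vesicles, differing only in which kind carries which fluorescent probe. One can report vigorous membrane fusion and the other very little, possibly because some vesicles fuse repeatedly and alter the probe ratios. Repeating either tube alone never exposes this.

Tests for faint gene flow between species can be equally deceptive. With one sequence from each, support may be overwhelming for one selection of species and absent for another, perhaps partly because the sequences blend parental copies. Both methods look certain until something normally held constant is changed.

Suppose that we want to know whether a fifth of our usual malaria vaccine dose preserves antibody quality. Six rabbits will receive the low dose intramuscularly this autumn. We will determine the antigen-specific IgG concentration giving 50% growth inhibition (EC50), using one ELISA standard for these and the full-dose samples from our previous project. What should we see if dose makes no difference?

The constant here is the cohort behind each dose. Like the probe assignment or species list, it is shared by every replicate, so its influence escapes the error bars. We could see a convincing difference in either direction, and reject a useful saving or claim that less vaccine works better.

Potency per microgram can vary two- to threefold between identically vaccinated rabbit cohorts, although evidence is limited and the cause unknown. Re-assaying stored IgG cannot correct this, so include a fresh full-dose group.

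1. Randomize one batch among low dose, full dose and negative controls, and immunize them concurrently.
2. Size the groups so that the interval's half-width for the log EC50 ratio is well below the log of a prespecified equivalence margin.
3. Assay everything together, but compare doses using only the new animals.
4. Check archived samples against their original results for drift or damage. If they agree, read any gap from the fresh full-dose group as a likely cohort or lot effect.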